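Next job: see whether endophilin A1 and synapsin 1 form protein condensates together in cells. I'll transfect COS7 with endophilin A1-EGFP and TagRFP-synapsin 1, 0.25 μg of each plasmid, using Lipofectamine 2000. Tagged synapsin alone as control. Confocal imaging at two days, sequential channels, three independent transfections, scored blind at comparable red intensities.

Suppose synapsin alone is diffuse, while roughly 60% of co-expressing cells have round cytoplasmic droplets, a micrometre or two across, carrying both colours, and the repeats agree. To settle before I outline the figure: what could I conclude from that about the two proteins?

Diffuse synapsin at comparable red intensity is a useful baseline, because it shows that neither synapsin abundance nor its tag is enough to produce the droplets. Sequential acquisition also makes bleed-through an unlikely source of the shared colour, and objects one or two micrometres across are large enough for the overlap to be meaningful.

The alternative I would weigh is membrane. Endophilin bends membranes and synapsin gathers small vesicles, so excess endophilin might generate vesicles that synapsin then clusters into something resembling a protein droplet. To explain your result, though, each droplet would need roughly hundreds to thousands of small, persistent vesicles that retain endophilin. Endophilin generally associates transiently with endocytic carriers, its excess tends to produce tubules, and you are not supplying a vesicle protein such as synaptophysin to build that pool. There is also a more direct route, since endophilin dimers carry SH3 domains that can bind synapsin's proline-rich, disordered tail, providing the multivalent contacts that favour condensation. Some membrane could be included, but it is unlikely to be the main explanation. You would need a membrane probe or correlative electron microscopy only to claim that the droplets are membrane-free.

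The other limit concerns who recruits whom. Your control shows that synapsin needs endophilin, but endophilin might form droplets alone and then take up synapsin. Either route counts as co-assembly, so this affects only the wording. An endophilin-only panel would show whether the dependence is mutual.

You could conclude that endophilin A1 drives otherwise diffuse synapsin 1 into shared, condensate-like droplets in about 60% of co-expressing COS7 cells, with co-condensation the likeliest reading. Build the figure around the synapsin control, separate and merged channels, a line profile and the percentage for each transfection. Reserve “liquid” for when you have fusion or photobleaching data, and leave direct binding and behaviour at synapses as separate questions.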